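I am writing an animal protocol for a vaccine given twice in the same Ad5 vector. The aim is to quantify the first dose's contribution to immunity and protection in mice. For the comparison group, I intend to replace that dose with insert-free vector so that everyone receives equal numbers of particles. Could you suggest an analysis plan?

Equal particle counts leave your comparison mice immune to the carrier before their only vaccination. That typically cuts their antibody and CD8 responses, sometimes to nothing, and makes the first dose look too valuable. The essential amendment is an arm whose first injection is buffer.

Write in four groups with matched doses, routes and dates: two vaccinations, buffer before vaccine, insert-free vector before vaccine, and buffer throughout for the challenge baseline. Then specify three differences in mean log response.

- The primary outcome is two vaccinations minus buffer-first.
- The carrier's effect is vector-first minus buffer-first.
- The antigen's share is two vaccinations minus vector-first.

The second and third add up to the first. Report the carrier's effect with separate confidence intervals for antibodies, T cells and challenge burden, and document exposure by anti-Ad5 serology.

Keep the tests two-sided. Published experience is inconsistent, and antibody enhancement occurs occasionally, as with fiber-displayed epitopes or Friend virus antigens, so you need to verify which way your own construct goes.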